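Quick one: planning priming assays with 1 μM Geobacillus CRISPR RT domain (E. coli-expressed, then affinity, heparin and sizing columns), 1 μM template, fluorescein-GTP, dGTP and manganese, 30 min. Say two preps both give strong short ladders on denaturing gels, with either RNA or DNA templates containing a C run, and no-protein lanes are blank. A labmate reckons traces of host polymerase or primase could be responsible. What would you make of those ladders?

Let's start with what a contaminant would have to do. The blank lanes can't exclude one, and two preps made the same way could share it. After three columns, we might roughly allow 1 to 10 nM of a stray enzyme. Host DNA polymerases need a primer, while DnaG is slow without its helicase and prefers CTG sites in DNA. RNA polymerase binds heparin, but should separate from a small RT domain on sizing, and it strongly prefers ribonucleotides. We would need a trace enzyme to make strong ladders with dGTP on both RNA and DNA. Even with manganese loosening specificity, that is a stretch beside 1 μM of a polymerase suited to both templates.

What else could our reagents do? Manganese can nick RNA and encourage nucleotide addition to existing 3′ ends, so we might be labelling template or its fragments. Here the fluorescein's position matters. On the γ-phosphate, it leaves with pyrophosphate during extension and stays only on the nucleotide that starts a chain. On the base or sugar, it could mark tailing, but those products would run above the template. Short ladders would require substantial fragmentation, which manganese won't cause in DNA in 30 minutes.

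Then we have the dye and the gel. Fluorescein shifts mobility and is quenched by nearby guanines, and G-rich products can stay partly folded in urea. That blurs exact lengths and yields, but it can't create a protein-dependent ladder.

So we should read the ladders as the RT domain's own primer synthesis, most likely starting with labelled GTP opposite the C run and extending with dGTP. Host carryover is unlikely. An identically purified mutant lacking the catalytic aspartates would answer your labmate directly, and we'd expect its lanes to be blank.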